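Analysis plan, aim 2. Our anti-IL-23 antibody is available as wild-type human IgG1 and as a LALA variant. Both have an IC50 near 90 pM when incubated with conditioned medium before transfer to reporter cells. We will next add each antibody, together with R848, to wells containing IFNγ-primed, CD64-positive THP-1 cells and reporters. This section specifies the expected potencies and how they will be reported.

Set the expected LALA IC50 near 900 pM (range 450-1,800 pM), and leave wild type near 90 pM. Holding LALA at baseline would underestimate both values, because cytokine continuously secreted beside reporters appears harder to neutralize than premixed cytokine. CD64 anchoring only offsets that penalty.

We will run twelve threefold dilutions from 200 nM, fit four-parameter curves, and report each IC50 divided by its own baseline alongside the LALA-to-wild-type ratio. These expectations rest on narrow evidence, so measured shifts will replace them.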